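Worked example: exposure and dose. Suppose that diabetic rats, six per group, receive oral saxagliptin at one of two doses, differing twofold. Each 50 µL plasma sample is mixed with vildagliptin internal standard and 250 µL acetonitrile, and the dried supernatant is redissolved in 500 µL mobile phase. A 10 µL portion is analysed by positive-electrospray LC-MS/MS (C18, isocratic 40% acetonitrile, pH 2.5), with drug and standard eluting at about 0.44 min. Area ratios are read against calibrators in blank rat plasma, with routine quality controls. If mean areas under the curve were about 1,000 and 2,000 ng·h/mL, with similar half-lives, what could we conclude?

If this experiment gave a wrong answer despite passing its quality controls, the likeliest unseen step would be ionization. At 0.44 min, both compounds probably elute near the solvent front, alongside salts and other material surviving precipitation. Calibrators and controls made in ordinary blank plasma would not reveal different suppression in diabetic plasma, with its extra glucose and lipids.

Several features limit that error. Reconstitution dilutes the sample tenfold, so each injection carries only about 1 µL of plasma equivalent. Vildagliptin is chemically similar and elutes at the same time, so it should experience much of the same suppression, although less faithfully than an isotope-labelled standard. Most importantly, both dose groups are diabetic and processed alike. A residual bias of, say, 20% would change the areas to 800 and 1,600 ng·h/mL while leaving their ratio and the half-lives intact.

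To manufacture apparent proportionality from a true ratio of 1.5 or 3, the error in the drug-to-standard ratio would have to differ between groups by roughly a third or more. A twofold dose change is unlikely to alter bulk plasma composition that much. Detector saturation could compress the higher concentrations, but it would show in calibrators covering that range, and similar half-lives give no hint of a concentration-dependent distortion.

The supported conclusion is that saxagliptin exposure is approximately dose-proportional across these two doses in diabetic rats, with no evident change in apparent oral clearance or elimination half-life. This holds within the uncertainty of six animals per group and does not extend to untested doses. The absolute areas are somewhat less secure than their ratio, and spiking predose diabetic plasma would check them if they were to be compared with healthy animals.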